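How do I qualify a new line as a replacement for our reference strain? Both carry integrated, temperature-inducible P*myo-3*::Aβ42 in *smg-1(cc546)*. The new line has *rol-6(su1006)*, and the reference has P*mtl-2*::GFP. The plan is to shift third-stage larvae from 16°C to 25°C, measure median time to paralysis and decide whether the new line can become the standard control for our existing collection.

**What can go wrong.** Rollers paralyze later than intestinal GFP strains carrying the same construct. The support for this is informal, but it makes a direct benchmark unsafe. Your new line could look resistant to Aβ when it isn't, and adopting it as the control could make your GFP strains look hypersensitive.

**Possible causes.** Rolling might alter muscle use or the recognition of paralysis. Alternatively, particular Roller arrays might induce more slowly because of copy number or insertion site. In that case your line need not lag, and matching markers would be insufficient.

**What to do.**

1. Above all, benchmark against a reference with the same marker, such as the Roller strain CL4176. Run the pair together and trust only differences that recur across assays. Build future lines with their reference's marker.
2. Harvest both strains 24 hours after upshift. Immunoblot 20 μg per lane with 6E10, sum the entire lane and divide by total protein. Comparable values argue against an expression difference at harvest, without excluding slower induction. Different values mean that the benchmark remains confounded.
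3. Before reporting a modifier effect measured against the new control, repeat that comparison in an independent GFP pair and check that its direction agrees.

**If matching would require rebuilding.** First score your existing Roller and GFP lines side by side and blot them.

- If timing and Aβ levels both agree, the marker probably matters little in these strains, and you can go on using them together.
- If the timing gap follows Aβ levels, select lines matched for expression as well as marker.
- If the Roller lags despite equal expression, make marker-matched controls before calling any strain protected.

Accept the new line as a general replacement only in the first case. Otherwise, keep the GFP reference for your GFP strains.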